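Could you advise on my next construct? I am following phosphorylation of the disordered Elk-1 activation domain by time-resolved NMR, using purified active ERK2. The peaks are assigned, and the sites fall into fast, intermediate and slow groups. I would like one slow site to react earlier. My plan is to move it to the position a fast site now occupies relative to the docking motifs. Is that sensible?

Yes, go ahead. Repositioning disappoints when the kinase is JNK1 and the sites lie roughly 13 to 43 residues downstream of its docking motif, because acceptor identity and flanks then largely set the order. You are using ERK2 on Elk-1, where position relative to the docking motifs does govern rates.

Exchange the slow site and the fast site, carrying each with its immediate flanks, so that overall length and the docking motifs stay the same. Confirm the peak assignments in the new construct. Then run it beside the original, with the same kinase batch, substrate concentration, ATP and temperature, and compare the times to half occupancy across replicates.

Follow every site, including those you did not touch. Sites in this system compete for the kinase, so promoting one can slow others.

Findings on site order differ between labs and may not carry over to every construct, so let this comparison be your check. You should see the relocated slow site speed up and the displaced fast site slow down.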